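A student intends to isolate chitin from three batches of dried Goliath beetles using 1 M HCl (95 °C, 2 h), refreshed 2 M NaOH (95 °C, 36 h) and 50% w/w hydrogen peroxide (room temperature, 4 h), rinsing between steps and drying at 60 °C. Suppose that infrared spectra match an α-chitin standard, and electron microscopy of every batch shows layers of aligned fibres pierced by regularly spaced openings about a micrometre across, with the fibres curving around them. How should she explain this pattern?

Electron microscopy shows the shape of whatever survives extraction and drying, so the question is whether the treatment could have made this pattern. The infrared match identifies the material as α-chitin, but says little about its arrangement at the micrometre scale.

The peroxide deserves a thought, since at 50% it can oxidise and shorten chitin chains, and oxygen bubbles could lift layers apart. However, four hours at room temperature is limited exposure for crystalline chitin, and damage would appear as irregular pits, blisters, frayed fibres or fibres ending abruptly at holes. To create this pattern, it would have to reroute solid fibres smoothly around evenly spaced openings in every batch, which is implausible. Drying can shrink the network and open gaps too, but without pre-existing channels she would expect variable splits along the fibres. Fibres that curve continuously around an opening indicate that they were laid down around something already there.

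She should explain the pattern as the cuticle's native architecture, preserved and exposed by removing protein, minerals and pigment. The layers are sheets of aligned chitin fibres deposited by the epidermis, and the openings are most likely pore canals, which carried cell extensions and secretions such as wax through the cuticle. The fibres were deposited around those extensions, maintaining continuity past each channel. She should give the diameters as those of extracted, dried material, since clearing and shrinkage may have shifted them. A fractured piece of untreated cuticle would show how much, but her interpretation does not depend on it.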